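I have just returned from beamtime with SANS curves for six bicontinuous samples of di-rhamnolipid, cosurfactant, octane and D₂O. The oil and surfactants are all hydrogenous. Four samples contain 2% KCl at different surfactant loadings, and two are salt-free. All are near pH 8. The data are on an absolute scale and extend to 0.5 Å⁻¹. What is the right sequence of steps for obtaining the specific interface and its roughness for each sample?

First establish which curves can supply those numbers. The standard tail model assumes a single diffuse step, but bulky sugar headgroups probably add film-like scattering that lowers the fitted roughness t and raises the specific interface S/V. Your salt-free samples may have no valid Porod region.

1. Fit each peak separately with the Teubner–Strey model for the period d and correlation length ξ. These are your safest results, although strong multiple scattering can reduce ξ.

2. Constrain the incoherent background independently, since a floating one can swallow excess signal. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²).

3. Plot q⁴exp(q²t²)I against q and look for a plateau past the peak. This is the deciding test. A shoulder or rise that withstands plausible changes in background and t invalidates the model. Do not shorten the window or count on multiple-scattering correction to cure it.

4. Integrate Q = ∫q²I dq, treating every sample identically. Then S/V = πφ(1−φ)K/Q, with φ the oil volume divided by the oil-plus-water volume.

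5. Compute a = (d/2)(S/V)/[φ(1−φ)]. About 6–7 is expected, so 9 or 10 suggests substantial inflation. Agreement with K/(2πΔρ²) cannot rule this out, because it uses the same K.

6. Plot log d against log S/V, expecting a slope of −1. Leave samples with pronounced shoulders out of that fit. Salted samples help with diagnosis, but their areas cannot stand in for the salt-free ones.

7. Report d and ξ throughout. Where there is a plateau, call S/V and t apparent, and do not read small t as sharpness. Elsewhere, withhold t and omit S/V or flag it as probably overestimated. You can offer 14φ(1−φ)/d as a model-dependent estimate.

The headgroup explanation is untested, and the bias is inferred without independently measured areas. Use contrast variation before assigning any shoulder to a structure.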